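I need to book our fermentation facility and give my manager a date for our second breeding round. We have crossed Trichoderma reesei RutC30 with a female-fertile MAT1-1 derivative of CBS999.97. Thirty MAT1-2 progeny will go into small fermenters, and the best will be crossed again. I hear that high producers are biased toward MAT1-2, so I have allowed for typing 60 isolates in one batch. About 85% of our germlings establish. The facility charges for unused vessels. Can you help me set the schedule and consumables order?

RutC30 is heavily mutagenized and chromosomally rearranged, so your booking rests on a ratio you cannot assume. With this partner, expect only about a quarter of viable progeny to be MAT1-2. Sixty isolates would fill about half your vessels. The bias among high producers is an enrichment over that low baseline and does not mean MAT1-2 is common.

The evidence is limited to one parental pair, and spore death from rearrangements is a plausible but unproven cause. Build the schedule around your own count.

1. Freeze spare ascospores now, so that a shortfall will not require a new cross.

2. Spread about 30 ascospores per water-agar plate and incubate at 30°C for at least 48 hours. Pick every germling on each plate used. This avoids favouring fast growers, although it cannot restore dead spores.

3. Before confirming the booking, type 50–100 unselected isolates against fertile testers of both mating types. Calculate the MAT1-2 fraction, p, and its binomial interval before any secretion screening. These isolates count toward your total.

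4. For about 95% assurance of k = 30, find the smallest n with np − 1.645√(np(1−p)) ≥ k − 0.5. At p = 0.25, you need 120 isolates on average and 154 for assurance. Repeat with your lower confidence limit. If that is 0.20, you need 194.

5. Divide by 0.85 to allow for establishment. Those two budgets become 182 and 229 germlings. Order provisionally for the larger one, with two tester pairings per established isolate.

6. Type the remaining isolates, compare the final fraction and interval with your planning value, and top up from the frozen spores if needed.

Give your manager a date that covers two rounds of isolation and typing, followed by fermentation. If the booking cannot wait for a pilot, raise the larger batch at once and reserve a slot after its typing ends.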